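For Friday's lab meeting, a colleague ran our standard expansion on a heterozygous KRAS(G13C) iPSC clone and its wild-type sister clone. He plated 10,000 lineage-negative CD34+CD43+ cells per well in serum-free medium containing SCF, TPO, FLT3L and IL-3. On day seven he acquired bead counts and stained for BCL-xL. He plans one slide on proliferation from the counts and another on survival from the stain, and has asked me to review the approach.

A quick reading could get both slides wrong, taking low counts to mean that the mutation always slows growth and high BCL-xL to mean that fewer mutants die. Lower mutant yield is expected with IL-3, even as the only cytokine. In SCF plus FLT3L, however, mutants enter S phase more and die less than wild type. The stain samples whichever cells remain, so it can rise despite heavy losses.

I would repeat the plating with three arms: SCF plus FLT3L, those two plus IL-3, and the standard medium. He should multiply viable events by beads added, divide by bead events, and plot mutant yield over wild-type yield for each arm. The decisive observation is whether IL-3 carries that ratio from above one to below it.

The proliferation slide then needs EdU data, and the survival slide needs Annexin V/7-AAD and sub-G1 data with dying cells retained. Because other groups have had mixed results, he should reproduce the direction in separate differentiations before presenting it as a property of these clones.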